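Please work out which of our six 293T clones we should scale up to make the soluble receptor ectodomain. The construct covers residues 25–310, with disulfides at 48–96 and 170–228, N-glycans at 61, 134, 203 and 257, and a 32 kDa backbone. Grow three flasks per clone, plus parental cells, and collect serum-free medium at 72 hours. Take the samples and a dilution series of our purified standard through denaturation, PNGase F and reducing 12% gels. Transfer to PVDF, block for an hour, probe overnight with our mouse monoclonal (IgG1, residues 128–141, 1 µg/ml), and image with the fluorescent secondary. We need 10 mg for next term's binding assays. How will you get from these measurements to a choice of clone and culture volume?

I need band intensity to reflect concentration equally in the medium and the standard. Removing the glycans should collapse both to about 32 kDa, and reduction should not harm a linear epitope. PNGase F runs nearby, but an ordinary dose is unlikely to crowd my protein off the PVDF, and serum-free medium brings little competing protein. A strong producer could saturate the signal, though the standard series will show me where that starts.

What bothers me is that the epitope, residues 128–141, contains the glycosylation site at 134. PNGase F converts an occupied asparagine to aspartate, so the more complete the digestion, the less of the original epitope remains. If my antibody needs that asparagine or its glycan, I could get blank lanes from good clones. Worse, it might detect only the small fraction never glycosylated there, and I would be selecting for poor glycosylation. The standard corrects for this only if its occupancy matches every clone's. The antibody may well tolerate the change, but I cannot tell from its mapped position, and longer probing would not remove such a bias.

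Scale matters too. Assuming half the protein survives purification, 10 mg requires two litres at 10 mg/l but twenty at 1 mg/l, so a misleading titre would be expensive.

While the flasks grow, I'll blot equal amounts of digested and untreated standard, with a duplicate Coomassie gel to confirm the shift. If digestion preserves a strong signal or increases it, I'll proceed as planned. If the signal is weak or lost, I'll quantify with an antibody against another region. I'll then choose the clone with the highest mean titre across its three flasks, read within the standard's linear range, and grow 30 mg divided by that titre, which covers purification losses with a margin. At 10 mg/l, that means three litres.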